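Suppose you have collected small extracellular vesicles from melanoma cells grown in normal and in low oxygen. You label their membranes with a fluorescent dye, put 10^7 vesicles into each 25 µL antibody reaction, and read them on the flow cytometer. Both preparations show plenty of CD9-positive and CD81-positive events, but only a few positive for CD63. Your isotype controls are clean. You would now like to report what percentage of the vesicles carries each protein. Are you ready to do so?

Not yet. At the same antibody concentration and vesicle number, a small reaction can give about a quarter of the CD63-positive percentage that a roomier one gives, while CD9 and CD81 stay put. Doubling the antibody may change nothing, so a flat titration cannot reassure you. For each marker, compare 25 with 100 µL, cross that with vesicle inputs down to 2.5 × 10^6, and vary the antibody concentration. Accept a condition only when none of these raises the percentage. The evidence for this is narrow, so check your own antibodies.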